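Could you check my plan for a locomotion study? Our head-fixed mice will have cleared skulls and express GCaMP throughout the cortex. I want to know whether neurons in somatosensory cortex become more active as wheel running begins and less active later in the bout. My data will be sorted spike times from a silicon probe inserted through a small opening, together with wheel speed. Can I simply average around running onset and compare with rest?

Yes, you can. Extra controls would be needed for widefield fluorescence, because even calcium-insensitive GFP brightens and then slowly dims with running when viewed through cleared skull. Your measurement is firing recorded with electrodes, which that optical artifact does not affect, so you need no GFP-only mice.

Apply your normal spike quality checks, align spikes to running onset, and divide the mean count in each bin by the bin width. Compare early and late rates with the preceding rest, summarizing by mouse. Report consistent increases or decreases as changes in firing.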